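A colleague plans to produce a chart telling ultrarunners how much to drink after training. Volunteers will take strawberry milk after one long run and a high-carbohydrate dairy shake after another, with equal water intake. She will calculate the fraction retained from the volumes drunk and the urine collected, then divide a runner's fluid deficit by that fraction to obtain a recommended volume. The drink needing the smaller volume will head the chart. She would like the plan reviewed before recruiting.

A chart made this way could recommend too little fluid and put the wrong drink first. The fraction (intake − urine)/intake includes water lost in stool, so it overstates retention. Dividing a deficit by an inflated fraction then understates the volume needed.

This is a practical concern, because runners incompletely absorb the carbohydrate in flavoured milk after long efforts, even with no known lactose intolerance, and some get diarrhoea. Testing both drinks in the same people protects the ranking only if stool water losses match, and even then both volumes remain underestimated.

She should record each bowel movement throughout urine collection, noting consistency and approximate mass, with zero for none. She should then set the urine saved by the leading drink against any extra stool it produces. Where she can measure stool water, she should use (intake − urine − stool water)/intake. Otherwise, her fractions are upper bounds and her volumes lower bounds.

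Approve a first-choice drink if its extra stool is slight beside its saving. If they are comparable and stool water is unmeasured, publish the ranking as unresolved.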